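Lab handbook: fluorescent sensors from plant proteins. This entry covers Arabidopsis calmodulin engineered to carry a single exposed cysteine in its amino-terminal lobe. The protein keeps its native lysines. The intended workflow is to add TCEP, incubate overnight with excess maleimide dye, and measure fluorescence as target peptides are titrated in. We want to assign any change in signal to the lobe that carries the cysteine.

Prepare the sensor as follows.

1. Reduce with 10 mM DTT for 30 minutes at room temperature. Surface cysteines can form disulfide dimers, and that of cytochrome b5 T70C survives TCEP but yields to DTT. Whether or not the treatment conditions are to blame, a gel will show if reduction has worked on calmodulin, which may behave differently.
2. Desalt thoroughly, since leftover DTT consumes maleimide.
3. Run untreated and desalted aliquots on a nonreducing gel. Essentially all the desalted protein must be monomer.
4. Label immediately after desalting, starting with fivefold dye for two hours at room temperature. Excess dye left overnight attaches to amino groups, so a responsive sensor could be reporting from either lobe.
5. Label cysteine-free calmodulin alongside. It should remain almost dark.
6. Digest with trypsin and use tandem mass spectrometry to seek dye on cysteine, lysines and the amino terminus. One dye per protein does not identify the residue.

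If incorporation is low, revisit steps 1 and 2 without adding dye or time. Release the batch for titrations once the cysteine alone carries dye.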